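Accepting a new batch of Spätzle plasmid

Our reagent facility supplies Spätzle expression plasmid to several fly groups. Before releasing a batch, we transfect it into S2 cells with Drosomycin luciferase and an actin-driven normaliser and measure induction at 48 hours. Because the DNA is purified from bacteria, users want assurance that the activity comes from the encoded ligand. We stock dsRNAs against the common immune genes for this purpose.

Genuine Spätzle induction of this reporter needs both Dorsal and Relish, so rejecting Relish-dependent batches would waste good DNA.

1. Test both knockdowns with a trusted batch, because this requirement has not held in every laboratory.
2. Silence MyD88 with each new batch. Induction should collapse relative to GFP dsRNA, showing Toll dependence.
3. Silence Imd as the negative control. Induction should persist, so investigate bacterial carryover if it falls.
4. Confirm that the Imd dsRNA blocks Attacin A reporter induction by heat-killed E. coli, since an inactive dsRNA would pass any batch.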